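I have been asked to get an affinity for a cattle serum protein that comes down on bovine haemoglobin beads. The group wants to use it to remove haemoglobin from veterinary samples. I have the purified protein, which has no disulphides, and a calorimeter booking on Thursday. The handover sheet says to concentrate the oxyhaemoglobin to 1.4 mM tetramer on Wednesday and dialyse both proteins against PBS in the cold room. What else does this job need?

Wednesday night worries me. Millimolar oxyhaemoglobin left in plain buffer can lose binding even at 4 °C, probably because autoxidation releases superoxide and peroxide that damage the binding surface. I could get a flat trace from a real binder, and a normal haem spectrum would not warn me.

I will add fresh 1 mM β-mercaptoethanol (70 μL per litre) to the PBS for both proteins, and subtract a haemoglobin-into-dialysate blank. This precaution rests on one receptor system, so I will cross-check my bovine pair by promptly titrating 600–800 μM partner into 20–40 μM freshly gel-filtered haemoglobin.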